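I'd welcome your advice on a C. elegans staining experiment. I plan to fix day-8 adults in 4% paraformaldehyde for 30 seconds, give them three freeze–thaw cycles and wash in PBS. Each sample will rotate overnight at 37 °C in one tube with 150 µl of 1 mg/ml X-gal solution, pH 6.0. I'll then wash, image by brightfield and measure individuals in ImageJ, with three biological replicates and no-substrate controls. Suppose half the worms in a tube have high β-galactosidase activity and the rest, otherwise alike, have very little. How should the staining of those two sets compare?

Because the worms share a tube, the main question is whether one set can affect the other's colour. β-galactosidase cleaves X-gal to an indoxyl, which oxidises and dimerises into an insoluble blue pigment. The intermediate can diffuse a little and blur staining within a worm, but to equalise the sets, much of it would have to escape, survive dilution and deposit inside other animals. Precipitation near its source is much more likely, especially with the usual ferricyanide and ferrocyanide in the buffer. Any enzyme that leaks after your brief fixation will likewise be mostly washed away or greatly diluted.

The active worms could also consume the shared substrate. However, the tube holds 150 µg of X-gal, while an adult weighs only a few micrograms wet. Even a few hundred strongly stained worms should use a small fraction, and rotation keeps the supply mixed.

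Overnight development could push the darkest regions towards optical saturation. That would compress the measured difference, but it would erase it only if the weak worms also stained heavily, which is unlikely with very little activity.

You should therefore see two distinguishable sets, with the high-activity worms clearly blue, probably most strongly in the intestine, and the others pale or close to your no-substrate controls. Staining them together is sound, and scoring individuals will preserve the difference. Use fixed illumination and exposure, and treat the intensity ratio as a semi-quantitative measure of enzyme activity.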